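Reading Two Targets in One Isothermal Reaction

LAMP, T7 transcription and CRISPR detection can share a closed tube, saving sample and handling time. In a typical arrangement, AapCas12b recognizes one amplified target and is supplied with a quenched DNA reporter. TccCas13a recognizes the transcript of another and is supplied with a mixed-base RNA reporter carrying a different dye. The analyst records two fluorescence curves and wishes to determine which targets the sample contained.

Assigning one color to each target can mislead, because activated AapCas12b also cleaves many RNA reporters, although it spares poly(U). Reports of false signals are inconsistent, so every mixture needs checking. Add abundant Cas12b target alone and compare RNA-channel fluorescence with a no-target reaction, in which Cas12b remains inactive. If they agree, TccCas13a may report independently. If fluorescence rises, confine TccCas13a to an internal control and detect the second target using HheCas13a with poly(U). Because HheCas13a can fail in one-pot reactions, first screen primers and guides for usable signal.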